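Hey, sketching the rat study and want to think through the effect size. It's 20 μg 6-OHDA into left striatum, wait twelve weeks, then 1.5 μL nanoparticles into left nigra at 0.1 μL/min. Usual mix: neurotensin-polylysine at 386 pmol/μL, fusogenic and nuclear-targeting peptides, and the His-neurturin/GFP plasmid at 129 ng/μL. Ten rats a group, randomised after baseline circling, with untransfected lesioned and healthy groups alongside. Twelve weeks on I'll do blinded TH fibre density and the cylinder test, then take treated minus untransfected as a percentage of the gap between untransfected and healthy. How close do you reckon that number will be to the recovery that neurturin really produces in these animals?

Let's imagine the number came out wrong and work backwards. Our untransfected rats miss the needle, carrier, DNA and GFP as well as neurturin, so any benefit from those gets credited to neurturin. Injury can provoke some local sprouting, and neurotensin can excite dopamine neurons. But we're giving one small nigral injection, with roughly 0.6 nmol of conjugate and 0.2 μg of DNA, into a lesion that has had twelve weeks to stabilise. The peptide effects should be long gone twelve weeks later, and GFP has no expected trophic action. Rebuilding striatal innervation millimetres away is a lot to ask of that stimulus. Spontaneous recovery, meanwhile, occurs in both lesioned groups and subtracts out.

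We could also mistake restored TH expression in surviving axons for new growth. That is plausible, but it would still be a neurturin effect, so we just call it recovery of TH-positive fibres.

We should therefore land close to the real recovery, with delivery bias probably a few percentage points, as a rough guess, and smaller than the scatter among ten rats. We calculate fibres and paw use separately, since they needn't recover equally. A GFP-only nanoparticle group would tighten the attribution, particularly for a small effect, but is unlikely to change a substantial one.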